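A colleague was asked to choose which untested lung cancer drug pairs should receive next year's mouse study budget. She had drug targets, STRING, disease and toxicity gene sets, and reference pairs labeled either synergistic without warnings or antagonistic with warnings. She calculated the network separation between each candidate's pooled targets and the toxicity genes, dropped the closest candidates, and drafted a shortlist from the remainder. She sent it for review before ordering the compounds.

The shortlist should be rebuilt, because this filter may discard the very pairs she wants. Synergistic pairs without warnings tend to be closer than flagged antagonists to toxicity genes, as well as to disease genes. She can check this by plotting both separations for her reference groups. Selection should depend on which genes the targets preferentially reach.

1. Retain STRING edges scoring above 400 and normalize the adjacency matrix to obtain W. Spread p₀ evenly over each pair's pooled targets.
2. Repeat the random walk update p ← 0.5Wp + 0.5p₀ until it converges.
3. Sort the non-target probabilities and keep genes above the elbow, where the curve is farthest from the line connecting its endpoints.
4. Obtain normalized scores from positive-tailed, preranked enrichment against separate disease and toxicity sets of 5–500 genes.
5. Compare the lung reference groups by rank-sum tests in both directions. Disease enrichment should be higher in synergistic pairs, and general toxicity and liver injury enrichment in adverse pairs. Cardiotoxicity and neurotoxicity may remain inverted, so inspect their overlap with disease genes.
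6. Within training folds only, select sets differing in the expected direction and choose cutoffs that maximize balanced accuracy. Expect cutoffs near 1.2.
7. Give disease sets a vote of +1 above the cutoff and −1 below, reversing the signs for toxicity. Average within each category and then across the two. Shortlist candidates with positive scores.

Before committing the budget, she should check specificity on held-out lung pairs. Roughly half of new adverse pairs may slip through, and in some cancers nearly all could. The reference labels also confound synergy with safety, and the approach rests mainly on generic warnings, kinase inhibitors and taxanes. Every shortlisted pair will still need tolerability testing.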